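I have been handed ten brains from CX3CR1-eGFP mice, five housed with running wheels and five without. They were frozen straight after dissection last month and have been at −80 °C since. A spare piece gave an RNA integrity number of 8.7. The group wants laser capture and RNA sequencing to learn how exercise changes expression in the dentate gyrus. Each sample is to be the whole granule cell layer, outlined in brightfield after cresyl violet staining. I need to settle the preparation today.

The target is a whole layer picked out by a stain, so nothing in this job depends on seeing eGFP. The genotype did make me pause. Soluble eGFP usually looks weak in plain fresh-frozen sections, which matters when single cells must be found by their own fluorescence. For that job I would want new, unfixed brains, perfused with 20% sucrose and soaked overnight in 30% sucrose before freezing, to keep cells visible without the RNA losses of fixation.

But the granule cell layer is a dense band that cresyl violet shows clearly however faint the reporter is. Fresh freezing was the right choice, and I will use these brains as they are.

I will cut cryosections, fix them briefly in ethanol, stain quickly with RNase-free reagents, dehydrate and dry. Then I will capture the layer at matched levels and lyse it promptly. Runners and controls will share each batch. After checking RNA integrity on the first stained slide, I can carry on through the rest.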